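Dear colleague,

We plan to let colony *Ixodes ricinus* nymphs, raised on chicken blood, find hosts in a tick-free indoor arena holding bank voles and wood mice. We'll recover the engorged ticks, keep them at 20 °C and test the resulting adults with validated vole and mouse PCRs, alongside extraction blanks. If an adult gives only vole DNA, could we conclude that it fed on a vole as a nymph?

**Reply**

Your validation and blanks deal with the obvious concern, a false positive. The design does resemble a risky one, in which an enduring trace is attributed to the latest event although an earlier event could have left it. Larval host DNA can survive two molts and be an adult's sole detection, wrongly crediting that host with the nymphal meal. Labs differ on this, so it needs checking in wild-caught material.

For that error to arise, though, the larva must have had access to the host detected. Yours had only chicken blood, which can't leave vole DNA however long it persists.

So yes, that tick fed on a vole as a nymph. Run the assays as planned, assign vole and mouse detections to the nymphal meal, and list negatives as unidentified.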